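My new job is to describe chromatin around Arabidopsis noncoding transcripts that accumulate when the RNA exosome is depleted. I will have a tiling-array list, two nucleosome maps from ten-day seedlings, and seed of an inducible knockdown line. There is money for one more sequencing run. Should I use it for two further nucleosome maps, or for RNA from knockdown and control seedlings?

More maps would give a smoother mean, but it would still be a mean over a group whose membership I have taken on trust. If only some members carry a feature, the others water it down, and it looks slight and universal however precisely it is measured.

I remember this from the extra-hand illusion. A rubber hand of the wrong side feels less like one's own, yet people still feel touch on both hands, so merging the two ratings obscures which experience changed.

Here, entries that don't really respond to exosome loss could give my whole class a feature that it lacks. Yeast sets the precedent: about a fifth of its array-defined cryptic unstable transcripts go unconfirmed by RNA-seq, and they dominate the apparent 3′ nucleosome depletion, probably through misclassification. I can only suspect something similar in plants.

I will choose the RNA, replicated and strand-specific, from seedlings grown like those used for the maps. I will retest each entry, borrowing a sustained twofold rise as a starting cutoff and trying values on either side. Entries with few reads will stay undecided. Then I will profile confirmed and unconfirmed sets separately with the existing maps, and base my description on the confirmed set.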